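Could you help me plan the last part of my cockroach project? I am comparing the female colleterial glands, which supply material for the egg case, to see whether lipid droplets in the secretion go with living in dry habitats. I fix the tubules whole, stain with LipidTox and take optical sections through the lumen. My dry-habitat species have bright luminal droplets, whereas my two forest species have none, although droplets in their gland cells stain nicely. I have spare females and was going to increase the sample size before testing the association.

Use those females for opened glands, and list both forest species as unknown meanwhile. Dye must cross the tubule wall, and identical processing does not guarantee equal passage in different species. Stained gland cells show that it arrived at the wall, but not that it got through. More intact tubules would repeat any exclusion, and your habitat association could really be a difference in permeability.

The evidence for this error is limited and comes from fly glands, so test it directly in your animals:

1. **Inspect fresh tubules.** Use bright-field and differential interference contrast (DIC) on females at a matched reproductive stage. Crowded globules where you saw no fluorescence suggest poor access, but their appearance cannot identify them as lipid.
2. **Open the wall and restain.** Give this most of your effort. Fix for 20 minutes in 4% paraformaldehyde, nick the tubules with a fine needle, and try LipidTox at 1:50 in PBS for an hour. Keep some intact for comparison.
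3. **Nick a dry-habitat species too.** Its droplets should still stain, showing that the handling preserves them.
4. **Image beside each nick.** First verify in transmitted light that the secretion has not drained away. Leave out detergents and solvents, which can remove lipid.
5. **Try different dye chemistry.** Give other opened tubules LysoTracker Deep Red at 1:100 for an hour, checking that it labels your known droplets. It guards against one dye failing, but is not specific for lipid.

If luminal droplets now take up LipidTox, the species is present and access was the problem. If exposed secretion stays negative with both dyes and DIC reveals no similar droplets, code it absent, meaning that neutral lipid structures were undetectable. Polar or finely dispersed lipid is still possible. If the methods disagree, keep it unknown.

Report the intact, opened, DIC and second-dye findings for each forest species, and test the association using only resolved species. Your clear positives stand as they are.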